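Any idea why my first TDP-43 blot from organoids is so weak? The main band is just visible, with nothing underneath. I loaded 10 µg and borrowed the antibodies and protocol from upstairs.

My best bet is that you loaded too little cellular protein. Ten micrograms is on the low side, and any leftover Matrigel counts in the protein assay, so the real amount may be much less. Having nothing underneath is expected with a main band this weak, as fragments are faint at best in healthy samples.

Next time, remove any matrix with cold cell recovery solution, wash well in PBS and pool several organoids. Lyse in a small volume of RIPA with protease inhibitors, sonicate and load 20 to 30 µg. The sonication matters because TDP-43 is mostly nuclear and organoids are hard to break up.

The borrowed antibodies are the next suspect, especially if they were already diluted or reused. Make fresh dilutions, starting at 1:1,000 overnight at 4 °C for the primary, and check that the secondary matches its host species.

To tell these apart, run a lysate that works upstairs beside yours and stain with Ponceau before blocking. A strong control band with a weak organoid band points to your sample. If both are weak despite good Ponceau staining, it's the antibodies or detection, while poor staining throughout suggests transfer.

If the organoid signal stays low, extract the pellet in SDS or urea buffer to see what you're leaving behind. For the current membrane, try a longer exposure or more sensitive substrate.

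If you need the 35 kDa fragment and it's still missing once the main band is strong, try Abcam ab57105, since the common Proteintech 10782-2-AP can miss it at basal levels. That varies between labs and may not hold in organoids, so compare them on your own lysate.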